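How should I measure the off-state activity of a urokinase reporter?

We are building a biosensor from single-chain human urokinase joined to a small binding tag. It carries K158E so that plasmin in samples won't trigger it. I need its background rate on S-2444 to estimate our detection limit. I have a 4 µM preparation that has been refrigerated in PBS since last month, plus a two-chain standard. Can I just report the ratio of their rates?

That ratio could overstate the single-chain activity severalfold. K158E resists plasmin, but urokinase itself seems able to cut after the glutamate, producing active enzyme in the fridge. Conversion of a percent or two would overwhelm an intrinsic activity of a few tenths of a percent. Start with a new preparation, and take most care over the first three steps.

1. As soon as affinity purification and dialysis are finished, store the reporter in PBS, pH 7.4, containing 10 mM benzamidine.
2. On each measurement day, concentrate an aliquot if necessary while it is still inhibited. Then exchange it into inhibitor-free buffer by size exclusion, since leftover benzamidine lowers rates.
3. Assay straight away, starting with 100 nM reporter and 50 µM S-2444 at 37 °C. Include a blank and your standard, and throw out unused eluate.
4. Run gels every session, because the column cannot separate full-length two-chain enzyme from zymogen. Allowing for your tag, reduced bands near 36 and 24 kDa mean activation. Nonreduced bands near 38 and 20 kDa mean cleavage at Lys135/Lys136, which does not itself activate.
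5. Compute the apparent active fraction, f = v / [kcat × E × S / (KM + S)]. Here v is the blank-corrected rate, E is total reporter concentration and S is substrate concentration. Use your standard's constants, which should be near 8.5 per second and 44 µM.
6. Plot f against age, beginning with fresh material. Replace the batch if f climbs beyond replicate error, even with clean gels. If fresh reporter matches the blank, quote an upper limit.

To check for foreign proteases, purify a catalytic serine-to-alanine version identically and store it beside a reporter sample, both uninhibited. It should stay intact unless contaminated. Tryptic peptides ending at Glu158 support cleavage at the mutated site.

The case for K158E activation rests on modest rate changes and mass spectrometry, and month-long protection by benzamidine is unproven, so let your plot set the shelf life.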